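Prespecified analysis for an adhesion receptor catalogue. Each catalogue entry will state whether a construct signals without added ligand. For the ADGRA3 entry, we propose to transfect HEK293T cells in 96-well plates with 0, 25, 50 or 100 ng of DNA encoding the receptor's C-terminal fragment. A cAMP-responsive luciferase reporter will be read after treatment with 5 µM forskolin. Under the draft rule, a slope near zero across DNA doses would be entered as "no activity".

The draft rule will be replaced. In HEK293T at 5 µM forskolin, this fragment leaves the reporter almost unchanged because stimulation through Gs balances inhibition through Gi/o.

The DNA series will instead receive 0, 5 and 50 µM forskolin for five hours under one protocol. Each condition will be run with and without 10 ng of plasmid encoding pertussis toxin S1, which uncouples Gi/o except Gz. Wells will contain 30 ng reporter and vector to 140 ng total. The outcome will be luminescence divided by that of equally treated vector wells. Valid runs will require surface expression and working Gs and Gi control receptors.

A change of direction across forskolin levels, or a rise uncovered by S1, will count as masking. Confirmation will compare Gαs/olf knockout with parental cells at 5 µM. Each line will have its own denominator, because knockout reduces the forskolin response roughly tenfold in HEK293A.

We will enter "no detectable ligand-independent Gs or Gi activity in this assay" only if every condition in a valid run remains flat.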